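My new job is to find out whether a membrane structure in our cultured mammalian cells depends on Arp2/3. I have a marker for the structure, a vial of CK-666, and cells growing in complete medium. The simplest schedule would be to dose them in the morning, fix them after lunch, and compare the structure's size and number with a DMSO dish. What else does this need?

I need an unchanged structure to mean something, and on that schedule it wouldn't. With 2–10% serum present, much of the branched actin can come through CK-666 treatment and could still be holding things together.

So I'll start the day before, giving attached cells about 18 hours in DMEM with 0.1% fetal bovine serum. Next comes 200 µM drug for 4 hours in L-15, still at 0.1% serum. My DMSO dish gets starved alongside, so that I don't blame the drug for a starvation effect.

Am I sure this will work? I can rely on it to strip branched actin from most clathrin lattices on the attached membrane in PtK2, U2OS and HeLa cells, with some left over. For another line or structure, it's a starting point that I have to verify.

That means platinum replicas of both dishes, scoring the share of my structures that touch branched networks and passing over unbranched filaments. I'll book the electron microscope now and accept a negative answer only after seeing the branches mostly gone.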